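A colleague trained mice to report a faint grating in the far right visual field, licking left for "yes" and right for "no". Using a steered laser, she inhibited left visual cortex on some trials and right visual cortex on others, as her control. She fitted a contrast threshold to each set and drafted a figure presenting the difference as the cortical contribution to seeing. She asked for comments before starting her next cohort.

Each lick arises from sensory evidence combined with a readiness to say "yes", and silencing one hemisphere can alter both. Contralateral silencing can promote "no" and ipsilateral silencing "yes", perhaps by unbalancing the superior colliculi. Her control may thus widen the gap she measures. Even against laser-off trials, contralateral silencing could overstate the loss severalfold.

The essential addition is silencing both sides together, which can cancel the bias. Refitting her existing data cannot substitute, since a small sensitivity loss may appear only bilaterally.

1. Map the grating's representation and its counterpart in the other hemisphere.

2. Interleave contralateral, ipsilateral and bilateral silencing. A sensible but untested split is 12% each, 10% with light off the brain and 54% without laser. Include every contrast, and blanks, in every condition, sampling densely near threshold.

3. Equalize light per site. Alternate the beam rapidly between two spots, blanking it in transit, and aim the second off the brain on unilateral trials. Verify similar suppression by recording, since incomplete silencing can spare performance.

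4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × contrast))) per condition. Her threshold, −b0/b1, confounds bias (b0) with sensitivity (b1). Also report false alarms and d′ = z(hit rate) − z(false-alarm rate) at each contrast. Use the variability among her current mice to size the cohort for a small bilateral effect.

5. Compare everything with laser-off trials. Sensory loss predicts little ipsilateral change and a bilateral deficit at least matching the contralateral one. Imbalance predicts opposite shifts in b0 and false alarms that vanish bilaterally. Both may occur. Once bias has cancelled, the remaining bilateral sensitivity loss estimates the cortical contribution.

6. Swap the ports in some mice. Decision bias follows the answer's meaning, while motor bias follows lick direction.

This rests on limited evidence from passive whisker detection, and other labs' findings are mixed. She should establish cancellation in her own mice, and not assume it extends to fine discrimination or active sensing.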